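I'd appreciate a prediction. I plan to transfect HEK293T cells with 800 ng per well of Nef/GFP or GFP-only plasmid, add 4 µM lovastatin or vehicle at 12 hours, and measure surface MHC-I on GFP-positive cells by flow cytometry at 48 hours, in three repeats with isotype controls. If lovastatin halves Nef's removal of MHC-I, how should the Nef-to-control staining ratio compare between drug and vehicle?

Your comparison needs cells that display MHC-I and have the machinery Nef uses to remove it. The assay's natural setting is T cells, but HEK293T cells also express endogenous class I and the AP-1 trafficking machinery. Nef's effect can be weaker in them, particularly with an antibody that also detects HLA-C, which Nef largely spares. That narrows your window without changing the direction of the result.

I would also consider whether 36 hours of 4 µM lovastatin could alter staining through toxicity, since statins reduce prenylation and can round up or kill cells. In ordinary serum-containing medium, I would expect some slowed growth and perhaps rounding, with most cells still measurable. Any proportional change in MHC-I cancels when you divide by GFP-only cells given the same drug. To mimic a halving of Nef's effect, toxicity would have to act quite selectively, for example by eliminating the strongest Nef expressers. That seems unlikely to dominate, and a live-cell gate and comparable GFP distributions will let you check it in the same samples.

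Timing should also be adequate. Some Nef is made before you add the drug, but most expression comes afterwards, and 36 hours leaves ample time for surface MHC-I to be replenished.

You should therefore see a higher Nef-to-control ratio with lovastatin, halfway between the vehicle ratio and 1. Using background-subtracted fluorescence and the matching GFP-only control for each treatment, a vehicle ratio of R becomes (1 + R)/2. For illustration, 0.40 would become 0.70, and 0.60 would become 0.80. It is the shortfall from 1 that halves, so the ratio itself will not generally double.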